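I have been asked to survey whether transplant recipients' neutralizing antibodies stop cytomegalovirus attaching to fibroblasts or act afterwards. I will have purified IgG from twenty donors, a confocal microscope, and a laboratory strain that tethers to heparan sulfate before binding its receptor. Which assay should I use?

Antiviral drugs in the blood are the obvious worry, but purifying the IgG removes them.

What bothers me is that the customary assay, binding on ice, takes arrival as proof of a completed step. Early signs can look normal while later requirements fail. Pancreatic progenitors grown from stem cells can carry both identity markers and still yield few insulin-making cells. Here, tethered virus might pass for securely attached virus, and I would undercount donors with attachment-blocking antibodies.

Unchanged cold binding cannot clear attachment, since an inhibitor inactive on ice can halve retention at 37°C. That evidence comes from one inhibitor, so I must test these samples myself. Alongside ice, I will bind treated virus at 37°C for 20 minutes, change to medium with the same IgG, and fix 100 minutes later. I will count all particles against a nonimmune IgG control, and score penetration separately as capsids without envelope label. Only normal binding at both temperatures will earn the description "acts afterwards".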